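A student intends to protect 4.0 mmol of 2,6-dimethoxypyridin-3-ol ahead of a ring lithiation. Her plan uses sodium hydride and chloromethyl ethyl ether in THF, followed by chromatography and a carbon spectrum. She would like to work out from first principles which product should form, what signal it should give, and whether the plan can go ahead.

Begin with the anion, since it determines the possible products. Deprotonating a 2-pyridone spreads charge over oxygen and nitrogen, and alkylation at either gives a neutral compound. That competition matters for 4-formyl-3,6-dimethoxy-2-pyridone, which takes an ethoxymethyl group only on nitrogen with silver carbonate in benzene, but mainly on oxygen with diisopropylethylamine in DMF.

Next, locate the student's hydroxyl. It is at position 3, so it cannot tautomerise to a 2-pyridone. Both oxygens next to the ring nitrogen are already methylated. Her anion therefore behaves as a phenoxide and reacts on oxygen.

It follows that the new methylene will lie between two oxygens and give an acetal carbon signal in the 90s ppm.

The standard procedure applies. Under nitrogen, add the 4.0 mmol of pyridinol to 4.8 mmol of sodium hydride in dry THF at 0 °C. Once hydrogen evolution stops, add 4.8 mmol of chloromethyl ethyl ether, handling it in the hood as a volatile carcinogen. Warm to room temperature, stir until complete, quench cautiously, extract and purify. She should proceed as planned.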